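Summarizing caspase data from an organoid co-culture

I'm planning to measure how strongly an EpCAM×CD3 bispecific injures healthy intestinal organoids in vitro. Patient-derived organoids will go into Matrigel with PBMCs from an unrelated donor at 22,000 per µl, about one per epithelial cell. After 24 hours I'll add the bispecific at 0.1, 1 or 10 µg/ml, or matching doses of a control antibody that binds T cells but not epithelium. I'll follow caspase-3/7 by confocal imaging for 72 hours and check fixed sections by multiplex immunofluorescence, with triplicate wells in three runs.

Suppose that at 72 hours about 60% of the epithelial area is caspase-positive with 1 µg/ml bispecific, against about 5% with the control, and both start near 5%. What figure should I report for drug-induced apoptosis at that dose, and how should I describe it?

Let's start with the two changes. The bispecific takes us from 5% to 60%, while the control stays at 5%, so we have an excess of 55 percentage points.

Could the unrelated donor's cells be inflating that? Only a small minority of T cells recognize a given donor's HLA, and resting cells need days to expand into a substantial killing population. The bispecific recruits T cells regardless of their specificity. Our control contains the same mismatched PBMCs and stays flat, so we see no appreciable killing from mismatch alone. That doesn't strictly exclude synergy, but mismatch would have to supply much of the response while leaving no trace in the control, which is unlikely.

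We might also count dying immune cells lying against the organoids. They are small, though, and at about one per epithelial cell they could hardly cover an extra half of the epithelial area. The fixed sections let us confirm that the signal is epithelial.

So we report about 55 percentage points of drug-induced apoptosis, with the interval calculated across the three runs. We can write: "At 72 hours, 1 µg/ml EpCAM×CD3 increased caspase-3/7-positive epithelial area by about 55 percentage points over the control antibody (60% versus 5%) in healthy intestinal organoids co-cultured with allogeneic PBMCs." That describes substantial target-dependent epithelial injury in this model, measured as area, and we shouldn't convert it to a percentage of cells killed.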